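Pull-downs reveal a protein's partners by showing what is captured along with it. An antibody to the middle of α2δ1 finds it with one receptor subunit but overlooks it with others, possibly because sugars shield that stretch. An antibody to its end finds it with them all.

Lipid overlays test whether a protein recognizes lipids dried onto a membrane. Applying blocking protein beforehand can erase true binding, possibly by smothering the small lipid heads. Both methods can return a negative with the target still there.

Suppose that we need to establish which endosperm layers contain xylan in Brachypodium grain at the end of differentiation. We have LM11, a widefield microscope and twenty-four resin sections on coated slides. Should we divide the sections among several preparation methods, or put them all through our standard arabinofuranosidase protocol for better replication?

The second option trusts one route to one binding site. If something blocks that route, every replicate repeats the underestimate. Cell layers, like the pools of α2δ1, may differ in what covers them, creating a false boundary. Unlike the overlay's blocker, however, this cover would belong to the specimen, so changing the order of additions would not help.

Divide the sections. In differentiated oat, three to four subaleurone layers remain almost blank after arabinofuranosidase but label strongly after NaOH, probably owing to deacetylation. Find out whether Brachypodium does likewise.

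1. Swell sections in 2 M urea for 30 minutes, then wash.
2. Pilot 0.1 M NaOH for 30–60 minutes, giving adjacent sections enzyme or buffer instead.
3. Wash to neutrality, block and label.
4. Image at fixed settings, and interpret dark regions only after examining their alkali-treated counterparts.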